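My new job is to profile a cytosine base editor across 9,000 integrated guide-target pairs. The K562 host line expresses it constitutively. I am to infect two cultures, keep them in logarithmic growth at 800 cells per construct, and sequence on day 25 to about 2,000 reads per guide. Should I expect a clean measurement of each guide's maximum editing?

Counting noise is the obvious concern with modest editing rates, but 2,000 reads should be adequate for a typical guide. The long spell of growth before measurement bothers me more. If the activity being measured slows the cells that have it, their share shrinks, and the final sample underreports what happened.

I remember that integrated HIV reporter copies dwindle in dividing T cells, although integration is permanent. Cells expressing viral genes are probably outgrown, so a late count mixes integration with subsequent competition.

An edit is just as permanent, and its carrier could be just as easily outnumbered, in this case by cells with little editor activity. That explanation is unproven, and the analogy can't tell me the timing. It is a particular fact about these K562 screens that editing and replicate agreement can slip from about three weeks, even with plenty of cells. Day 25 could give me low, scattered values that I would mistake for each guide's ceiling.

I will make days 10, 14 and 17 my main harvests and use days 3, 6, 21 and 27 to check the limits of the plateau. Where consecutive days are near maximal and the cultures agree, I'll sum edited reads and divide by summed total reads for each guide and position, keeping the cultures separate until I've compared them again.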